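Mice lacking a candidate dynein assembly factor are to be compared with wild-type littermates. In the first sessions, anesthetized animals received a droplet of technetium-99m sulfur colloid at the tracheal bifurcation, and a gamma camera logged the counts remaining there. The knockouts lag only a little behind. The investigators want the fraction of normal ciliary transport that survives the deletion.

The natural first move is to divide the knockout clearance slope by the wild-type slope. But each slope is a function, R(c, a), of ciliary activity c and expiratory airflow a. With breathing present, R(0, a) can reach about 0.8 of normal, so even complete immotility gives a reassuring ratio.

Subtracting R(0, a) would work if R(c, a) = R(c, 0) + R(0, a). For healthy cilia, however, R(c, a) ≈ R(c, 0), so subtraction would discard most of their real transport.

We must therefore set a = 0 physically. Cilia outlast breathing, so euthanize by ketamine/xylazine overdose, confirm death, and deposit tracer straight away, with the body horizontal at 37°C. Image within about 30 seconds, for 15 minutes. Obtain R as the slope of 100 × (1 − remaining counts/initial counts) over roughly five minutes. Then:

Retained transport (%) = 100 × R(knockout, 0)/R(wild type, 0).

These premises have mixed support across laboratories, so test them. After death, wild types should stay near their live rate, and known immotile mice should give R ≈ 0.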